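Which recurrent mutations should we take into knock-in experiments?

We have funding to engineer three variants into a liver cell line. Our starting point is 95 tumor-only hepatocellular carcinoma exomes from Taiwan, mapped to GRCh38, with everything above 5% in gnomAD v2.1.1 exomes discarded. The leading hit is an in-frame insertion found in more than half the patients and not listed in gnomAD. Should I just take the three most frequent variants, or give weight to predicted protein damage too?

Ranking by recurrence is customary, but it favors inherited polymorphisms that your database missed. Older releases can lack very common alleles altogether, and updating may remove tens of percent more variants. Before ordering constructs, normalize and reannotate your calls, keeping blanks distinct from zeros. Discard anything above 5% in ancestry-matched data from any of current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Taiwanese panel. Flag survivors as possibly inherited if most carriers show allele fractions of 40–60%. Then rank again, and seek matched normal tissue to confirm your three choices.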